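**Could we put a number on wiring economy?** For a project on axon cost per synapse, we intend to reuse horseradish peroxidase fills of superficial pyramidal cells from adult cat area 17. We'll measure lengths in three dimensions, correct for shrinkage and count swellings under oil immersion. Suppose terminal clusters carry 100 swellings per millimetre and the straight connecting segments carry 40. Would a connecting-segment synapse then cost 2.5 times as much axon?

**Best answer:** You would be dividing one count of shapes by another, with neither checked for what the shapes contain. Stray objects of similar form get into such counts, and if they favour one side, the error doesn't cancel. Automated pollen scoring suffers from this: blobs, probably expelled cytoplasm, enter the viable count but not the total, raising apparent viability.

Here the padded side is the connecting segments, where many swellings house mitochondria and lack vesicles. Your 2.5 captures the scarcity of swellings there but misses their lower chance of being synaptic, so that axon would look too economical.

Electron microscopy puts the synaptic fraction at about 0.55 on connecting segments and close to 1 in clusters. Convert each density before taking the ratio. Your figures become 22 and 100 synapses per millimetre, a cost difference of about 4.5-fold. Because the connecting fraction is only loosely known, vary it from 0.4 to 0.7 and quote roughly 3.6- to 6.3-fold, stating the smallest swelling you accepted.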